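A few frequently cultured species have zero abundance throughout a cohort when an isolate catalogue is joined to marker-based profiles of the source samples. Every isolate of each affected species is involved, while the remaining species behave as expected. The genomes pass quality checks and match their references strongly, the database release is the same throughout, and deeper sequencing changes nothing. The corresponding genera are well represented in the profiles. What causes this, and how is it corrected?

This pattern most likely reflects an identifier mismatch in the join. Genome classifiers use whole-genome similarity, while the profiler detects marker genes, so it can report a whole species under a neighbouring label despite strong matches and the same release. Profilers also merge species that they cannot reliably distinguish. In MetaPhlAn 4, for example, several species-level genome bins (SGBs) can share one representative identifier ending in "_group". An exact join misses both cases, and filling unmatched rows with zero makes them look absent.

To confirm, inspect the raw profiles for abundant members of those genera with no matching isolate. Then profile a few isolates per species separately with the cohort's software version, database and settings, simulating reads from the assemblies if necessary. Include species that look fine, since a wrong label can also pick up a relative's abundance.

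Where all tested isolates return the same alternative label, relabel the whole species. Where calls are mixed, profile and label every member individually. Keep both labels in a lookup, since this does not settle which taxonomy is right, and rejoin, keeping unmatched entries as missing. Count each group once when summing abundances, and report it as a group, since its value cannot be divided among members.

If a pure isolate returns no call, its species probably lacks usable markers. In that case, map the metagenomes competitively against your genomes and their relatives, dereplicated at about 95% ANI, and require broad, even coverage. Only if the isolate profiles correctly and mapping finds nothing should you conclude that culture has enriched an organism below the sequencing detection limit.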